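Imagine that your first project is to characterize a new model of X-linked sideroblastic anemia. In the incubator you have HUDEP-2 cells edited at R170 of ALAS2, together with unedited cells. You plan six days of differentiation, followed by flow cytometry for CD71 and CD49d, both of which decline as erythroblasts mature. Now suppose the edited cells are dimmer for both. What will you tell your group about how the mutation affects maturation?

You will want to say that it speeds things up. But put these heme-deficient mutants under the microscope, and mature cells are a smaller share than in wild type, even though both markers are lower. And two markers are not two independent witnesses, because one perturbation can move them both.

So whenever heme or iron metabolism is upset, take slides from the harvest you use for flow. Stain with May-Grünwald-Giemsa and count the stages in each line. Then show your group both results, and say which one each claim rests on.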